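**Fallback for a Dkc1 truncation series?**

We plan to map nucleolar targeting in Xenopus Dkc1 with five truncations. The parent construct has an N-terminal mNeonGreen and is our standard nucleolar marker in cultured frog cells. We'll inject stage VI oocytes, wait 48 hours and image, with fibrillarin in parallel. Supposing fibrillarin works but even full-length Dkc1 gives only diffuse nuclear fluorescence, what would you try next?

**Best answer**

Most people would blame the tag, but this same fusion marks nucleoli in your cultured cells.

Look instead at the order of events: the compartment is made first, and the test protein is supplied afterwards. A protein can carry every targeting signal it needs and still be shut out if earlier copies hold all the berths and hardly ever leave.

In your oocytes those earlier copies would be native Dkc1. Every truncation would look defective, and you might assign targeting functions to regions that have none. Fibrillarin only shows that fibrillarin can get in.

Diffuse signal is the expected result here. Even within one complex, tagged Gar1 and Nhp2 enter oocyte nucleoli while Dkc1 and Nop10 show no detectable enrichment. Slow exchange at occupied sites is the probable explanation, though it hasn't been measured.

Put the unchanged construct into embryos, where Dkc1 does accumulate, rather than recloning or injecting more. Start with 100–500 pg at the one- or two-cell stage and image roughly a day later, once gastrulation is over. Get a full-length nucleolar-to-nucleoplasmic ratio clearly above one, and then score the truncations against it.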